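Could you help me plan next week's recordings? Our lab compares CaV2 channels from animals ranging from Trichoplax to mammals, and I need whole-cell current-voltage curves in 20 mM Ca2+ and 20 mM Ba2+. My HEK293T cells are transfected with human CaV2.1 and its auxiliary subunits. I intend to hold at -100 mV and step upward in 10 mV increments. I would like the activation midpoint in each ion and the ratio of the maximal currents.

The standard approach is the ascending series you describe, and its weakness is that any loss of current over successive pulses gets mistaken for voltage dependence. That matters for Trichoplax CaV2, whose Ba2+ current shrinks even with 60 s rests at -100 mV and needs a 50 ms prepulse to -200 mV immediately before each test step. Your cells, however, express human CaV2.1. It does not share that behavior, and the prepulse would stress your seals without changing its currents. Go ahead with ordinary steps.

1. Begin in 20 mM Ca2+ and choose cells with modest currents, since the current and its voltage error will grow in Ba2+.
2. After breaking in, hold at -100 mV and let the pipette solution equilibrate for a few minutes. Compensate the series resistance and set up leak subtraction.
3. Give a few steps to +10 mV to confirm that the response has settled, as you would for any recording.
4. Apply 200 ms steps from -50 to +80 mV in 10 mV increments, directly from the holding potential. A 30 s interval is a conservative start, and you can shorten it if repeated responses stay constant.
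5. Exchange the bath completely for 20 mM Ba2+, wait for a steady response, and run the identical series.
6. Finish each series with another +10 mV step to check for ordinary rundown. Exclude recordings in which leak or series resistance drifted substantially.
7. Plot peak current against voltage. For each cell, divide the largest inward Ba2+ current by the largest inward Ca2+ current, allowing them to occur at different voltages.
8. Calculate conductance as G = I/(V - Vrev), omitting points near the apparent reversal potential Vrev. Fit G/Gmax = 1/(1 + exp((Vhalf - V)/k)), where k is the slope factor and Vhalf is the midpoint you want.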